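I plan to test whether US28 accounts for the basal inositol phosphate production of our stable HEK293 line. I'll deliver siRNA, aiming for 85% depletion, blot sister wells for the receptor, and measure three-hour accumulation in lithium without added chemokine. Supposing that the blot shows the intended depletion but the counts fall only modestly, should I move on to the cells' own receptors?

Most people would blame siRNA delivery, but your sister-well blot would exclude that. I'm more concerned that you are judging a partial loss by an output several steps downstream. When a small supply nearly fills a pathway's capacity, most of that supply can vanish with little effect. Yeast carrying a poorly spliced growth gene, for instance, can grow on an amount of product that a blot barely detects.

Your leftover receptor corresponds to that trace of product, and the counts to growth, so you could dismiss the true source of the signal.

Even without ligand, US28 behaves as though it has a large receptor reserve, probably because a little nearly saturates something downstream. Expect about half the signal after removing 90%, and substantial signaling even when the band disappears. Before pursuing other receptors, knock out US28 and assay those cells beside the receptor-negative parent, dividing counts by total incorporated label. If US28 is responsible, the knockout should fall to the parental level.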